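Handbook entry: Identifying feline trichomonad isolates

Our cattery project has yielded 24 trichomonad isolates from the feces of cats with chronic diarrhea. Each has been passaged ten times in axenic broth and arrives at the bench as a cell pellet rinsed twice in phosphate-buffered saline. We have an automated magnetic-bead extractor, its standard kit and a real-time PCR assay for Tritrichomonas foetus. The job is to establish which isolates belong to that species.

Use the standard kit protocol without pretreatment. When cat feces go directly into a magnetic-bead extraction, inhibitors can follow the DNA into nearly every eluate, and a chloroform:methanol wash before lysis is worth testing. These pellets, however, are cultured cells. Ten passages have left the fecal material behind, and the saline rinses have removed the broth, so a solvent wash would add hazardous waste and handling for no benefit.

1. Check each tube against the isolate register, and open only one at a time. Dense cultures contain enough target to contaminate neighboring tubes.
2. Remove any remaining saline and resuspend the pellet in the kit's lysis buffer. Stay within the stated cell limit, because overloading makes the beads clump and wash poorly.
3. Add proteinase K and incubate as the kit directs. Trophozoites have no cyst wall and lyse readily.
4. Run the cultured-cell program, including a tube of buffer alone. This blank will reveal contamination introduced during extraction.
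5. Measure the DNA and dilute it to the assay's recommended input. Similar inputs make the isolates easier to compare.
6. Amplify each extract in duplicate alongside the blank, a no-template control and reference T. foetus DNA. Include the assay's usual internal control so that a failed reaction can be recognized.
7. Accept the run if the reference amplifies in its expected range and both negative controls show no parasite signal. Otherwise, find the fault and repeat the run.
8. Record an isolate as T. foetus when both replicates meet the assay's criteria, and repeat any that disagree. If an isolate is negative with adequate DNA and valid controls, use a broader trichomonad assay and sequencing, since cats can carry other species.

This entry covers rinsed cultures only. Extracts made from the original stools need their own inhibition check.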